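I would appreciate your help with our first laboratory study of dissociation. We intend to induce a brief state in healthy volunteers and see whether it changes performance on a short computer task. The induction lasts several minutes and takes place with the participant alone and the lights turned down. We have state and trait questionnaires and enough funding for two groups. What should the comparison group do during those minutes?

Most people would put on a neutral nature video, since it seems to fill the time without doing anything. Under your conditions, however, passive viewing can raise depersonalization/derealization (DPDR) in volunteers with average or high trait dissociation. You would be comparing two inductions, and a real effect could be hidden.

Have the comparison group read a neutral factual article instead, with the room, lighting, and duration unchanged. Tell them to continue until you ask them to stop. They may become absorbed, so score absorption and DPDR separately.

Give the trait questionnaire on a different day. Take state ratings at baseline, after the induction, and after the computer task, which should follow without delay. Analyse condition × time × trait with repeated measures accounted for.

Reading looks like the better choice, but it has had little testing. Before interpreting performance, examine whether your readers' DPDR changed at low, average, and high trait levels. If it climbed, finding no group difference leaves your question unanswered.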